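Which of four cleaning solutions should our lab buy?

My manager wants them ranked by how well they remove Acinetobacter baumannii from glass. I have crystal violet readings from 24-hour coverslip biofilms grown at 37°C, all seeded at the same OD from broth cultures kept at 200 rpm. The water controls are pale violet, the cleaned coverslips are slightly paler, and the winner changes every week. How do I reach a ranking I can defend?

Best answer: Grow your starters without shaking, then rerun all four products. Let each starter stand at 37°C for about 24 hours, mix it only when harvesting, and promptly dilute to OD600 0.05 for the coverslips. Starter conditions carry over in this species, so at equal OD, static cells lay down far more biofilm than shaken cells. Your pale controls probably leave too little to remove for the products to separate. Confirm the improvement in your strain with three independent starters grown each way, and keep the old readings out of the new ranking.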